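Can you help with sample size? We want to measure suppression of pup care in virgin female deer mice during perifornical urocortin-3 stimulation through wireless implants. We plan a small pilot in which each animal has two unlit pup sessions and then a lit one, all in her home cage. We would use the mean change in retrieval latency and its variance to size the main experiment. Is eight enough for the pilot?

The number depends first on whether the pilot estimates the right effect. Yours takes repeated readings from a subject that can learn from each one. Such readings can settle a behaviour so firmly that the intervention has little left to change, and replication only makes the diminished estimate more precise.

The two unlit sessions could do this to your females. You might calculate that you need an enormous cohort, or abandon a workable project.

I can only suspect this in deer mice. In virgin laboratory mice, there is modest evidence that a single encounter without stimulation can produce parenting that urocortin-3 activation no longer overrides, probably through practice. For them, the advice is to start pup-naive and test ON, OFF, ON, with roughly fifteen per group.

Treat that figure as a rough guide, and spend your pilot on comparing orders. Assign naive females to begin either lit or unlit, alternating over three daily five-minute tests, with fluorophore controls on each schedule. Eight animals would be spread too thinly for that. If early experience protects parenting, the lit-first females should show the clearer deficit. In that case, size an ON, OFF, ON study for the group-by-session interaction, concentrating on the change from OFF to the second ON.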